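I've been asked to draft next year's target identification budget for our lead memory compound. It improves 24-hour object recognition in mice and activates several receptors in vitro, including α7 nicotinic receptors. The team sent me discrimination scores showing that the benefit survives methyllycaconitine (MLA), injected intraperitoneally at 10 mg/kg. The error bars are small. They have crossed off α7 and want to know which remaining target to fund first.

Most people would start ranking the remaining targets, but I can't drop α7 yet. MLA enters the brain poorly, and this dose may occupy only about a sixth of the receptors. Competitive occupancy f raises the agonist requirement by 1/(1 − f), here a mere 1.2-fold. An α7-driven benefit could easily survive that, however small the error bars.

My first budget item is therefore a blocker chosen by measured brain occupancy. NS-6740, which desensitizes α7, can nearly saturate it at 10 mg/kg subcutaneously. We'll confirm that it inhibits our compound's α7 currents and screen it against the other candidates. Then we'll inject it 40 minutes before training, with a low, reliably effective compound dose 10 minutes later. It must block a known α7 agonist without itself altering memory or exploration.

The low MLA estimate is thinly supported and laboratories differ, so we'll check both blockers by forebrain radioligand binding, in about four separate mice per dose. I'll redirect the money only if the benefit survives verified blockade.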